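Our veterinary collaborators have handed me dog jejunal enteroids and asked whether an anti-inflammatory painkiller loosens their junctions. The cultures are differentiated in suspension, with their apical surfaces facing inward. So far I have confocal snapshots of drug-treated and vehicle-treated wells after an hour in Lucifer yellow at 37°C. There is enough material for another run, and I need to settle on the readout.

Standard scoring equates luminal dye with leakage, but ignores pumping. Human jejunal enteroids can accumulate Lucifer yellow while intact, probably through BCRP. Findings vary between labs, and dogs may differ, so I'll test vehicle wells first.

After loading at 100 µM for around 30 minutes, I'll monitor R, lumen over bath intensity, for 90 minutes in calcium-containing medium, then give excess EDTA for 30 minutes. If lumens stay bright until EDTA dims them, I'll compare treatments by post-loading retention, R(t)/R(0). If they remain dark until EDTA, I'll use exclusion.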